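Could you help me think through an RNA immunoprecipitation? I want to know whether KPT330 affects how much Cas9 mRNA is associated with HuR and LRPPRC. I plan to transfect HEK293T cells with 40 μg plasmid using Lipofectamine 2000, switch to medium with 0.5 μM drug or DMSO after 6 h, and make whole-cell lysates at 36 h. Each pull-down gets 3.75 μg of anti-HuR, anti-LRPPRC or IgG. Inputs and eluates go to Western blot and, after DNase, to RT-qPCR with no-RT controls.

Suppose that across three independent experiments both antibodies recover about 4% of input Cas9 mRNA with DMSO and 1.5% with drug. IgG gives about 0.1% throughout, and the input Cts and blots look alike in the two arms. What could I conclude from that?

I'll start with the size of the effect. Recovery is 40 times the IgG background with DMSO and 15 times with drug. Subtracting background gives 3.9% against 1.4%, a fall of about 64%. Similar input Cts mean that less Cas9 transcript is not the explanation, and clean no-RT controls would exclude plasmid carryover.

Could the drug simply leave less HuR or LRPPRC to pull down? Export inhibition can redistribute proteins, which would matter greatly in a cytoplasmic extract, but these are whole-cell lysates. Protein capture would also have to drop nearly threefold for both antibodies. Unsaturated input and eluate blots should show a change that large, and yours look alike, so I would set this aside.

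I also wonder about exchange after lysis, since proteins can release and rebind RNA without crosslinking. That could affect the absolute percentages. However, both lysates contain similar amounts of the transcript and proteins, so free mixing would tend to erase a difference between them. It is an unlikely source of this reproducible drop.

I would conclude that 0.5 μM KPT330 reduces the fraction of Cas9 mRNA recovered in association with both HuR and LRPPRC by roughly two thirds, without an evident change in transcript abundance or protein recovery. That fits altered handling of the message by XPO1-linked adaptor complexes. It does not establish direct binding, a single complex containing both proteins, or specificity for Cas9 mRNA, and the reduced association could be either a cause or a consequence of altered localisation. If you want to extend the claim to export, I would next measure nuclear and cytoplasmic Cas9 mRNA under the same conditions.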